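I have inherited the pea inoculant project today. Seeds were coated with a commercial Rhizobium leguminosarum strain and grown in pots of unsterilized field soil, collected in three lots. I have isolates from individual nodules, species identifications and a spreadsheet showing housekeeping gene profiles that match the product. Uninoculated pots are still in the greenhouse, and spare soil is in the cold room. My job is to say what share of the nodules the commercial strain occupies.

I am tempted to count every match, but what would I see if the coating had failed completely? Soil rhizobia could fill the nodules, and a close relative could have identical housekeeping genes. I might be looking at exactly the same spreadsheet.

So I need to know what was there already. I will recover residents from every soil lot using uninoculated peas, kept apart to avoid splash. I do not know whether shared profiles are common in these soils, and those isolates will let me check.

Above all, I need finer typing. I will compare whole genomes of residents and product, then validate a marker that separates them. Nodules from control pots should lack it.

Next I will type isolates from randomly chosen nodules. Sampling n misses a strain occupying fraction f with probability (1 − f)^n, so fourteen per plant should catch 20% occupancy about 95% of the time.

I will report the matching fraction and the proportion of plants with confirmed inoculant, by soil lot. For now, I am labeling every match as being of unconfirmed origin.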